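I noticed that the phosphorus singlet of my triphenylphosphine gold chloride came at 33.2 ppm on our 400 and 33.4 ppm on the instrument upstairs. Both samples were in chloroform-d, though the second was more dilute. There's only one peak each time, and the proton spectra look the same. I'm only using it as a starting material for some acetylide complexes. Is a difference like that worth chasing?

No, 0.2 ppm between instruments is ordinary for phosphorus, and both values are right for triphenylphosphine gold chloride in chloroform-d. Phosphorus spectra are usually referenced indirectly, so small differences in calibration, probe temperature and concentration easily account for it. With one peak and matching proton spectra, go ahead and make your acetylides.

When you follow those reactions, use the same instrument and solvent as for your starting material spectrum. The acetylides typically appear around 42 ppm, well clear of the chloride. Check the proton spectrum for loss of the alkyne C–H too, because ligand exchange can broaden or average the phosphorus signals and hide a little leftover chloride.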